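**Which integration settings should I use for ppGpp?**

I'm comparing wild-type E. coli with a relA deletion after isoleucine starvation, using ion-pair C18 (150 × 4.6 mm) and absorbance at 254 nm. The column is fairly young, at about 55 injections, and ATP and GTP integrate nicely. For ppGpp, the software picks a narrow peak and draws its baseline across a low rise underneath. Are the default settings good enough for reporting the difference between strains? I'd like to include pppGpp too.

That low rise may be ppGpp as well, in which case your software is discarding an unknown share of it. Inject pure standard to check. This compound can separate into sharp and flat components after just 30–50 injections, even when ATP and GTP are acceptable. Divalent metal buildup is the suspected reason, although the evidence is indirect.

Treat the column and then reinject. Provided it can take pH 8, give it 20 mL of 5% acetonitrile followed by 20–30 mL of 50 mM EDTA, pH 8.0. Clear that straight away with 30 mL of 5% acetonitrile so that it cannot precipitate during your organic wash, then reload the pairing reagent until retention settles. Repeat roughly every 20–25 injections, checking the standard every ten. If the standard stays misshapen, look for column damage.

Your mutant's ppGpp may remain invisible even then, as may pppGpp in either strain. Spike extracts at the concentrations you anticipate. If the spikes vanish or sit on a raised baseline, move those two analytes to isocratic strong anion exchange and keep C18 for the others.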